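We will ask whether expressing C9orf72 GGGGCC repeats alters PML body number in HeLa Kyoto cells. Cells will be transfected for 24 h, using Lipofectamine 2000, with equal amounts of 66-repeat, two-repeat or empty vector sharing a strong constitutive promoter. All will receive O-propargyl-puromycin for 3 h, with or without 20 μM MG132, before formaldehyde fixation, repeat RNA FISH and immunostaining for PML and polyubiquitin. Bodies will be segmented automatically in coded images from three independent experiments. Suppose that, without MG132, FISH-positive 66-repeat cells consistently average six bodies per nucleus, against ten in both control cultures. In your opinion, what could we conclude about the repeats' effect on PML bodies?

If this result misled me despite tidy controls, I would first suspect how the cells were chosen. FISH selects successfully transfected 66-repeat cells, whereas the control averages include untransfected ones. Could plasmid uptake alone explain six bodies? If roughly half to two-thirds of control cells were transfected and also had six, their neighbours would need 14 to 18 to bring the average to ten. That is a large effect, and foreign DNA, if it triggers interferon signalling, tends to raise PML levels. I consider this unlikely, although a co-transfection marker would let me compare matched cells.

Next I wonder about overexpression. The two-repeat vector controls for the promoter and reagent, but not for a heavy load of repeat RNA or its dipeptide products. Toxicity from those would still be an effect of the repeats, so it limits extrapolation to patients without undoing the comparison. Dying cells would have to be common to explain a 40% fall, and shrunken or fragmented nuclei should be obvious in these images.

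Finally, the cells without MG132 are not unstressed, because O-propargyl-puromycin generates truncated proteins that PML bodies help to handle. Every group receives it, so the comparison is fair, but I would need wells without it to claim a resting difference.

I would conclude that expressing 66 repeats reduces detectable PML bodies by about 40% in HeLa Kyoto cells under these labelling conditions. That leaves open whether RNA or dipeptides are responsible, whether PML is lost or redistributed, and whether native expression does the same.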